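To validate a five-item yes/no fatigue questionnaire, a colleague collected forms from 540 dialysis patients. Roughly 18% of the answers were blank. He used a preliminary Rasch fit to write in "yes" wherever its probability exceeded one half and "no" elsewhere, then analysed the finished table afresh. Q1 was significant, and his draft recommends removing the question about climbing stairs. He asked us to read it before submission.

Real answers scatter around their probabilities: among patients with a 70% chance of saying yes, three in ten say no. Your rule gives every such patient with a blank a yes. Q1 compares observed and expected item counts within score groups, so it detects this artificial regularity even after a fresh fit. With this many blanks, a correct model could fail about half the time, even if patients skipped questions purely by chance.

Keep the stairs question for now. Return to the answers actually given and fit them by marginal maximum likelihood. False rejections should become far rarer, though they may stay somewhat above 5%. Check Q1 on the fully answered forms too, but do not report their parameter estimates, since fatigue itself may affect who skips questions.

The size of this effect is known for few designs. Before cutting anything, simulate questionnaires from your fitted model, blank 18% of answers, both randomly and according to fatigue, and rerun your analysis. Compare its rejection rate with that for the intact simulated forms.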